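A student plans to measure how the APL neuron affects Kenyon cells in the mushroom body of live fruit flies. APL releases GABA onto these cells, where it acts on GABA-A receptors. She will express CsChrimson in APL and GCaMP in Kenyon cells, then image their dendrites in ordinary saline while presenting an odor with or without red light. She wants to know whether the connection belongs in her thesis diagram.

**1. When does recording in ordinary saline risk missing a real connection?**

The risk arises when inhibition covers up an excitatory input. In male flies, LC10a neurons contact aDN dendrites, yet stimulating them gives no detectable calcium rise there. A dendritic response emerges after 15 minutes in 150–300 µM picrotoxin plus 50 µM CGP54626, with the drugs kept in the bath. That treatment is worth trying when another anatomically supported excitatory connection seems silent, provided the drugs spare the receptors it uses.

**2. Should this student change her bath?**

No. Her connection acts through GABA-A receptors. Picrotoxin blocks those receptors as well as glutamate-gated chloride channels, and CGP54626 blocks GABA-B receptors. The mixture would therefore interrupt the very transmission she wants to measure. Her design already suits an inhibitory input, because the odor supplies activity that APL can reduce. A lack of any calcium rise to red light alone would be no reason to add drugs.

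**3. How should she collect and interpret the recordings?**

First, she should feed the experimental flies 1 mM all-trans-retinal and raise siblings without it as controls for the light. Next, she should mount each fly, expose the brain under saline, and select a dendritic region that responds reliably to the odor. She should then interleave odor-only trials with odor-plus-light trials, keeping odor delivery constant and allowing fluorescence to recover between them.

For each trial, she should calculate ΔF/F as (F − F₀)/F₀, where F₀ is the mean fluorescence before either stimulus. She should average each trial type within a fly, take the difference, and compare those differences between retinal-fed flies and controls. If the light consistently reduces the odor response beyond any change in the controls, she should draw an inhibitory link in her diagram. She should go ahead in ordinary saline as planned.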